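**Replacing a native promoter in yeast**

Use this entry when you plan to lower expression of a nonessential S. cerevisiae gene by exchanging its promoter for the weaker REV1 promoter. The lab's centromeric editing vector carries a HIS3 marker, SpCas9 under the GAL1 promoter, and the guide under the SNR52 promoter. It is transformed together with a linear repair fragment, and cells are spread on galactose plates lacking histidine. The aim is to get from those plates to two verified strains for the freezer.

Pick well-separated colonies as you normally would. Large ones are fine with this vector.

Size matters when SpCas9 and its guide are each driven by a copy of GAL1. Those copies recombine and delete the Cas9 cassette without disabling the marker, which gives large colonies that are seldom edited. Our vector drives the guide from SNR52, so its single GAL1 promoter has no partner for that deletion.

1. **Grow the plates at 30°C until colonies are easy to pick.** About four days is a reasonable allowance. Expect a mixture of sizes, which this design also produces, but with no clear difference in editing between them.

2. **Choose about twelve isolated colonies, regardless of size.** Good separation lowers the risk of mixing clones. There is no benefit in hunting for tiny colonies or rejecting convenient big ones.

3. **Patch them on galactose medium lacking histidine.** One or two days at 30°C gives enough material for testing and a numbered source to return to.

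4. **Run PCR across the replaced region.** Growth on the plate shows only that the cells have the marker. Include the parent strain for comparison. If the old and new promoters are similar in length, add a reaction with one primer inside the new promoter and one in the genome beyond the repair fragment.

5. **Sequence the positives.** A band of the right length does not exclude small errors in the promoter or at its junctions.

6. **Review the guide if positives are scarce.** Some guides yield few edits or none, and switching to another colony size will not correct that.

7. **Cure the confirmed clones of the plasmid.** Grow them without selection, streak for single colonies, and identify those that need histidine again. This keeps the editing machinery out of later expression measurements.

Freeze two independent, sequence-confirmed clones, whichever size of colony they came from.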